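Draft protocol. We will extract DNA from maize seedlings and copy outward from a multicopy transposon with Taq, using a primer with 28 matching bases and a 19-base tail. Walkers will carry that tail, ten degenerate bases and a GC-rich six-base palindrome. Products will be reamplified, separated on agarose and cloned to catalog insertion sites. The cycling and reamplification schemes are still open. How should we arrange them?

Comments. This design gives the desired molecule one easy end and one difficult end, while its competitors have two difficult ends. Low probabilities multiply, so rationing the chances for a difficult step penalizes most heavily whatever needs it twice.

The difficult step is probably walker priming, since each variant is present at only about half a picomolar or less. Tallying genomic sites would exaggerate walker-to-walker products and suggest that nesting is essential. Adding permissive cycles to raise yield, meanwhile, would let those very products accumulate.

After a linear phase and only a few permissive cycles, expect the discrete bands to be junctions, even with the tail as the sole second-round primer. The limits below come from practice with one maize family.

1. Mix 30–40 ng DNA, 0.2 µM specific primer and 0.3–0.5 µM walker, trying at least four walkers separately. Include each primer alone.
2. Anneal and extend at 72°C for about twenty cycles.
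3. Add one to three cycles annealing at 55–65°C, and never exceed five.
4. Dilute every reaction 20- to 30-fold into 0.4 µM tail primer, and run 23–29 two-step cycles at 70–72°C.
5. Clone bands when only the primer pair produces them. If the walker alone gives bands or heavy smears, repeat with fewer permissive cycles.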